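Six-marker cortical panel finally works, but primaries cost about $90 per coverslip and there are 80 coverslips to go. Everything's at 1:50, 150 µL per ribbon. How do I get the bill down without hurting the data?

Cut the volume first, because that leaves your working concentrations unchanged. A tight hydrophobic barrier around the ribbon should let you use 50 to 75 µL, taking the remaining bill from $7,200 to between $2,400 and $3,600. Incubate in a sealed, humid box and check on a spare that the ends stay covered, since drying will ruin the stain. For long ribbons, try inverting the coverslip onto a drop on Parafilm.

Next, work out the cost per antibody and titrate the two or three most expensive, as it's unlikely that all six need 1:50. Compare 1:50, 1:100 and 1:200 on neighboring sections overnight at 4 °C, with identical imaging settings. Choose the most dilute condition that preserves puncta density and signal over background, watching the dim puncta because they disappear first. For synaptic markers, count synapses per µm³ against a partner marker kept at 1:50. The fraction of puncta at synapses can stay high even when you've lost most of your synapses, because synaptic and stray puncta tend to drop out together, at least with normalized images and a size filter. If the counts hold, halving the concentration across the panel as well as the volume would bring you to about $1,800.

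Once you know the amounts, ask for a bulk quote on a single lot of each. If the sections allow it, putting two ribbons under one drop saves more still. I'd avoid reusing antibody for quantitative work, because its strength drifts.

Settle the protocol before starting the 80, and mix experimental groups within each staining batch.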